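Isoprenaline, the usual stand-in for sympathetic input, misses irregular beating in innervated human iPSC heart muscle modelling long-QT type 2. When both the muscle and its fused sympathetic organoid carry a KCNH2 loss-of-function variant, isoprenaline speeds beating without provoking irregularity. Nicotine under atropine, used to stimulate the neurons, makes these tissues irregular, but not isogenic controls. Propranolol at 1 µM slows beating without preventing this.

**What is known of why**

With the stronger of two variants, the organoid contributes: it produces milder irregularity even on control muscle. That isn't established for the weaker variant, and a direct drug effect on mutant muscle isn't excluded. Mutant organoids fire more, but whether that is needed remains open.

Why isoprenaline differs is unknown. Possibilities include alpha-adrenergic signalling or a co-transmitter such as neuropeptide Y.

**Build the tissue**

This workable recipe takes about twelve weeks, plus cardiomyocyte preparation.

1. Embed 250,000 iPSCs in 50 µL of 1 mg/mL collagen. Cover with stem-cell medium containing 10 µM Y-27632 and 10 ng/mL FGF2.
2. Switch to Neurobasal-A with B27, N2 and ascorbate. Until day 5, add 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021 and 10 µM DAPT.
3. Add 100 nM retinoic acid (days 3–10), 10 ng/mL BMP4 (3–15), 10 ng/mL FGF2 (10–15), 5 ng/mL TGFβ1 (10–28) and 2.5 µM DAPT (15–28).
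4. Place a day-40 organoid inside a four-week muscle ring (80:20 cardiomyocytes to fibroblasts). Culture for six weeks in 1:1 neural and cardiac media.

Make all-control, all-mutant and control-muscle/mutant-organoid tissues.

**Challenge it**

Record at the calcium concentration giving half-maximal force. Apply 30 µM nicotine under 100 nM atropine, and 1 µM isoprenaline separately. Compare the standard deviation of interbeat intervals with baseline and across genotypes. The first 30 seconds is a workable window. Inspect traces for extra beats, since rate changes also alter variability.

Give nicotine under atropine to neuron-free mutant rings too. Some are irregular at rest, so suspect a direct drug effect only if irregularity exceeds their own baseline. Verify coupling by checking that the same challenge accelerates innervated controls and propranolol reverses this. Expect roughly 30% nonresponders, even 8–10 weeks after fusion.

**Limits and decision**

This holds for p.R744del (the stronger variant) and p.G749A in one genetic background. Other genes, intact hearts and bath noradrenaline remain open.

Whenever you test sympathetic triggering in engineered muscle, run both challenges on innervated tissue. If only innervated mutants given nicotine turn irregular, keep the neurons. Never exclude sympathetic triggering on a negative isoprenaline result alone.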